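A yeast geneticist would naturally assume that brighter staining for RPA, a protein that coats single-stranded DNA, means more trimming of broken chromosomes. But RPA also forms unexplained clumps, even in mutants that cannot trim, so total brightness should exaggerate trimming.

Chemists likewise read a fading infrared band as hydrogen bonding. Yet when light oxidises certain amides, a few radicals also weaken that band, probably by gathering neutral molecules around them. In both cases, one contributor gets credit for the whole signal.

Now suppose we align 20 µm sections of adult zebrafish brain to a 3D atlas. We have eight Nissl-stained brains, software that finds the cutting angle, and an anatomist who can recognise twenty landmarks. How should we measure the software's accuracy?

Any score against human judgement has two contributors, and the judge's mistakes get charged to whatever is being judged. Here, misplaced marks would swell the distance between registered landmarks as clumps swell the brightness, and we might discard good software.

In mouse hindbrain, an expert's error can be several times the algorithm's. For fish we must check, and repeat marking won't expose a consistent mistake. So reslice the atlas obliquely, shift and warp the slices, and save the transforms. Let the software register this stack while she marks it blind. Score each against the known truth, and report annotator, algorithm and combined errors separately.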